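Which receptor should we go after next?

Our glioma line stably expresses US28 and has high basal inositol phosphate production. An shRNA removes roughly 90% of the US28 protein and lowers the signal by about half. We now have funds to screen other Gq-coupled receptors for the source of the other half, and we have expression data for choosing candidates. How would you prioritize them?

Knock out US28 completely before paying for a screen. A tenth of this receptor can sustain about half the signal, probably because little is needed to nearly saturate the pathway. Your leftover US28 could therefore explain everything. A vanished band will not settle this, since undetectable amounts can still signal.

Confirm the knockout genetically, then compare knockout, knockdown and receptor-negative parental cells, dividing inositol phosphate counts by total incorporated label. If the knockout falls to parental background, the excess came from US28. Screen only if substantial activity remains unexplained.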